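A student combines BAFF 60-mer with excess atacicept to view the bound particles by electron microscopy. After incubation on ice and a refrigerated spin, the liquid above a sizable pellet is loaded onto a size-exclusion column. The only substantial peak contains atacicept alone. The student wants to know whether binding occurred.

Such traces arise when the complex precipitates in the cold and is spun away before loading.

**1. Where is the bound BAFF?** Nearly all of it is in the pellet, so analyzing the supernatant misses it.

**2. Has it been permanently crosslinked?** Do not conclude that before warming it. This precipitate dissolves at room temperature, releasing intact, receptor-coated particles.

**3. What should the student do?** Resuspend the pellet in room-temperature buffer, run the column at room temperature, and keep the early fractions unchilled. Check them for both proteins and compare their micrographs with bare BAFF.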